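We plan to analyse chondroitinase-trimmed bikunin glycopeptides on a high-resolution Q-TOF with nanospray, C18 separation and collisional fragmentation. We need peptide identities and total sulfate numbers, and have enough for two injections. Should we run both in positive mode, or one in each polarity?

The second option assumes that something easily broken in one part of an instrument is already broken in another. Yet gentle transfer can preserve what intentional collisions destroy, probably because it supplies less energy. If your source preserves sulfate, a negative injection would sacrifice your replicate for a count you already had, while sequencing the peptide poorly.

Start with positive mode. With gentle nanospray, these glycopeptides appear to lose little sulfate before MS1, though they lose much of it on fragmentation. Read the peptide from the fragments and the sulfate total from the precursor mass.

That evidence comes from one setup, so for your Q-TOF it is only an expectation. Use mild transfer settings and inspect the first run. Bikunin should show roughly one sulfate per GalNAc near the linker. Precursors 79.9568 Da lighter that exactly track heavier ones may be source fragments. If those are substantial, treat the counts as minimums and soften the source before the second injection.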